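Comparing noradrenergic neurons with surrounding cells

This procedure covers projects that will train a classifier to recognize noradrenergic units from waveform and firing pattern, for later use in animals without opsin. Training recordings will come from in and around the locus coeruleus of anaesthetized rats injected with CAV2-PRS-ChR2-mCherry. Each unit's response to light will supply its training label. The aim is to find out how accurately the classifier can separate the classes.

Opsin-expressing neurons in rat locus coeruleus do not all respond quickly. Some units lock to brief flashes, while others need about 0.1–1 s of light. Labelling every unit that fails a latency test as negative therefore risks teaching the classifier to reject noradrenergic cells.

1. **Stain for dopamine β-hydroxylase.** A light response indicates cell type only when expression is confined to noradrenergic neurons.

2. **Locate the nucleus by its activity.** Look for spontaneous firing with large spikes of at least 1 ms. Searching with flashes would favour fast cells from the outset.

3. **Screen every unit with 1 s pulses.** Begin at 20 mW and 445 nm, and flag rises above baseline. This step affects the labels most. On an estimate from a small number of cells, short-pulse criteria would put a third to a half of light-excited units in the negative class.

4. **Test locking with 5–100 ms pulses.** Dependable spikes at short latency and low jitter remain good evidence for a positive label.

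5. **Mark units that need longer light as provisionally tagged, and store the duration.** Their slowness probably reflects small photocurrents. However, a rate increase does not exclude gap junctions, circuit effects or heating, so these labels must remain traceable.

6. **Apply long pulses to slices from the same preparation.** Outcomes differ among laboratories, so establish whether excitation is limited to opsin-labelled cells in ours. If unlabelled neighbours are also excited, hold slow units out of training and report them separately.

7. **Assemble the training set.** The expected slice result is that labelled cells alone are excited. With that result, put both locked and provisionally tagged units in the positive class, so that the classifier learns from fast and slow responders, and keep each unit's pulse length in the label file.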